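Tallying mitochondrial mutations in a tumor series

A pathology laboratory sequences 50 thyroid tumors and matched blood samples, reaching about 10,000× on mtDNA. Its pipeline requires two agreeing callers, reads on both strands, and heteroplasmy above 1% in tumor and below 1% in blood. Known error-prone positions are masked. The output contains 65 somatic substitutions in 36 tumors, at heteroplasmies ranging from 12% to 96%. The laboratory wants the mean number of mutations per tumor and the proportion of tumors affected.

Before averaging, look at where the calls lie relative to the cutoff. Mitochondrial counts become suspect when many calls collect between 1% and 5%, where systematic errors, often seen as excess T>G, can survive deep sequencing and standard filters. Such data call for a 5% threshold unless their spectrum supports a lower one. Here the lowest call is at 12%. A cutoff of 1% or 5% returns exactly the same list, so the ordinary calculation is appropriate.

Divide the number of mutations by the number of tumors sequenced, including those with no calls. The mean is 65/50, or 1.3 substitutions per tumor. Dividing by only the 36 affected tumors would overstate the burden of the series. The proportion affected is 36/50, or 72%.

Give a binomial confidence interval for the proportion, and obtain an interval for the mean by resampling tumors. Report both alongside the calling criteria and the observed heteroplasmy range, and tabulate how many tumors carry zero, one, two or more mutations. No further filtering is needed.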